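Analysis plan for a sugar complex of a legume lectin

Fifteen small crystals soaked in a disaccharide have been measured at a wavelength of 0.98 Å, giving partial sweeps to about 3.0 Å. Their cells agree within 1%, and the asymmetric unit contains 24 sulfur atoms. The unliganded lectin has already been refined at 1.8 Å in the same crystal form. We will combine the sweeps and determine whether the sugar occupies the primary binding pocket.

Hasty scaling can give a false verdict of no signal when phases must come from sulfur's roughly 1% Bijvoet differences. Such work warrants the local scaling and anomalous weighting of phenix.scale_and_merge. Here the refined lectin structure supplies the phases, and the sugar will be detected from mean amplitudes, so those tiny differences play no part. We will index the sweeps against the existing structure, merge them conventionally in AIMLESS, and judge quality by completeness and CC1/2. After rigid-body and restrained refinement, we will inspect the pocket in an Fo−Fc map.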